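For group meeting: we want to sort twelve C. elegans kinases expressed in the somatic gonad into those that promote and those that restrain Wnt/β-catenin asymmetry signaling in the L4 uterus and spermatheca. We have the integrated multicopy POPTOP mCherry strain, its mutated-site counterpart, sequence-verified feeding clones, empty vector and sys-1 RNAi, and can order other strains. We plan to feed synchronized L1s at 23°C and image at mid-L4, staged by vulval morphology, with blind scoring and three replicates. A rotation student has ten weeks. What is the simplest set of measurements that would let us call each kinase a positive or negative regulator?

The tempting scheme is to call a kinase positive if its knockdown dims POPTOP and negative if it brightens it, so we should ask what else moves that signal. A multicopy array can respond to changes in silencing or general transcription, but our mutated-site strain gives us a reasonable check on those. Developmental delay is largely covered by vulval staging. Weak RNAi could hide a regulator, which simply means leaving unchanged clones unclassified.

The harder issue is that this pathway builds the tissue we intend to measure. Feeding from L1 can alter the early divisions of Z1 and Z4 and the later ones that generate uterus and spermatheca. Losing signal can convert distal fates to proximal ones, changing how many reporter-expressing cells exist, while stable mCherry carries earlier activity forward. A normal vulva would not exclude this. POPTOP also depends on the balance between SYS-1 and POP-1, which both represses and activates, so lowering POP-1 can push expression either way. Regional brightness could therefore give us a reproducible but wrong sign, with the mutated reporter unchanged.

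We need a measurement whose direction has a clearer meaning. Normally the signalled daughter has less nuclear POP-1 and more SYS-1 than her sister. Two sisters resembling the unsignalled daughter indicate lost signalling, whereas two resembling the signalled daughter indicate excess. Both proteins matter because kinases can act on either branch, and we need individual nuclear levels because either defect flattens the ratio.

We will order tagged POP-1 and SYS-1 strains now and spend about four weeks screening all twelve with POPTOP, its mutated counterpart and our existing controls. For hits only, we will then measure both proteins in identifiable sister pairs from the late L3 to early L4 divisions. A knockdown shifting pairs towards the unsignalled state marks a positive regulator, and the reverse marks a negative one. We would be fairly confident in those assignments, and would report brightness changes alone as unresolved.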